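One mutation can break two things while the experimenter counts only one. A small bacterial RNA, for instance, may use the same bases to grip two sites on a messenger. Mutating those bases breaks both contacts. If both are needed, a compensating change at one site restores nothing, and a real interaction is dismissed.

Exercise.

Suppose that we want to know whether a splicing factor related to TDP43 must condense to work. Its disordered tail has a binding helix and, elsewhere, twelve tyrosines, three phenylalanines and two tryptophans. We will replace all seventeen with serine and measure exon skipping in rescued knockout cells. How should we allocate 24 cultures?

Solution. Like the shared bases, these aromatics may do double duty. Here the error would run towards accepting a mechanism, because any lost splicing would be charged to condensation. Replication cannot remove that bias.

In TDP43, two tryptophans outside the helix support skipping but are dispensable for droplets, whereas changing only phenylalanines to serine blocks condensation and largely spares skipping. The expendable type must be found afresh in this relative.

Start with the commonest, tyrosine, widening the substitution only if condensation persists. Then give four cultures each to wild type, a tail deletion, an RNA-binding deletion and the three single-type mutants, at matched expression. One non-condensing mutant that still splices would argue against a requirement.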